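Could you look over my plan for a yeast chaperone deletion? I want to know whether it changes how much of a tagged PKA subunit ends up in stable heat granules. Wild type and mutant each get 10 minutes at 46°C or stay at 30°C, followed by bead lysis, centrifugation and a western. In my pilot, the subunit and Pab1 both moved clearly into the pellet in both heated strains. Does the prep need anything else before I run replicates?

Your prep is suitable as it stands. Native fractionation can mislead after mild stress, when loosely held proteins escape during lysis although Pab1 still pellets, and that is when fixing cells with formaldehyde helps. Your only stress is 46°C, which makes sturdy granules, and your subunit already survives extraction in both strains.

Go ahead with native lysates. Keep them at 4°C, remove debris at 2,000 × g and collect granules at 10,000 × g, allowing 10 minutes per spin. Normalize each heated pellet-to-supernatant ratio to that strain's 30°C value, then compare strains across independent cultures.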